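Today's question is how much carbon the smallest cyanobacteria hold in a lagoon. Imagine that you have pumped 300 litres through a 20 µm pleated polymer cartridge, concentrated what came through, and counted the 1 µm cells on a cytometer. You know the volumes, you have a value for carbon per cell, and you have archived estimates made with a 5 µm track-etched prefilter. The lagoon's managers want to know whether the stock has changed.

Before converting anything to carbon, find out how many cells your equipment delivers. That cartridge's fibres might retain around a third, despite its generous rating, and you would report a decline that never happened. The loss is uncertain for any given product, so measure it. Run counted cultures through the complete system repeatedly with each prefilter, and calculate cells out over cells in. Include 35 µm pleated polypropylene, which can perform much like the membrane, and go coarser if needed. If your original cartridge falls short, resample with one that matches the membrane, and only then compare stocks.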